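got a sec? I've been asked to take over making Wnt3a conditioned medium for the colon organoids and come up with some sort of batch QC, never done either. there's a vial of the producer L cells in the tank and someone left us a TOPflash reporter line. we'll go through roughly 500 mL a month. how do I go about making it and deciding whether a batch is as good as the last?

I'd make large pooled batches and compare each with a frozen reference using TOPflash.

- Expand the cells and bank early vials. If they're ATCC L-Wnt3A, select with 0.4 mg/mL G418, omitting it for production.
- Split 1:10 into DMEM with 10% FBS, since Wnt needs serum. Harvest after four days, refeed, and harvest three days later. Ten T175s at 25 mL give 500 mL.
- Pool, spin, filter at 0.22 µm and freeze aliquots at −80°C.
- Test twofold dilutions from 50% overnight in triplicate, alongside plain medium and your reference (ideally the current working batch). Normalise to Renilla or viability.

Start by accepting 70 to 130% of reference activity below saturation, and confirm early batches over two or three organoid passages. Reserve one FBS lot, as yields vary between lots.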